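A virologist naturally assumes that RNA which purifies with virus shells and resists digestion is packaged inside them. Yet cellular RNA survives the same treatment without shells, possibly sheltered in other complexes, so packaging is overstated.

An ecologist may likewise take bacteria detected in a fungus-farming ant for inhabitants of its surface, although a whole-ant extract includes near-identical gut bacteria. In both cases, joint recovery is mistaken for evidence of location.

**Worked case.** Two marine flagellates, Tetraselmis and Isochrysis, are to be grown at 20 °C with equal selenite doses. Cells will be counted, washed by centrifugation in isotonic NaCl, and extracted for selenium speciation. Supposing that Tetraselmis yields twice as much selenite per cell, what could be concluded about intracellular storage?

Each extract merges surface with interior. Adsorbed selenite would be misassigned just as the unpackaged RNA and gut bacteria are, raising both values, perhaps unequally. The apparently better storer might simply have a larger or stickier surface, so no ranking is yet justified.

A cell-free control, like the virologist's shell-free preparation, would lack the very surface in question. Removal is more useful. In some other marine phytoplankton, phosphate releases selenite that saline leaves, with little organic loss. Test this on both species, using three cold centrifugal washes in isotonic saline containing 25 mM sodium phosphate, pH 7.5, alongside plain washes. Analyse extracts after each round. Compare the species only once selenite has levelled off with organic peaks stable, and describe any remaining difference as wash-resistant.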